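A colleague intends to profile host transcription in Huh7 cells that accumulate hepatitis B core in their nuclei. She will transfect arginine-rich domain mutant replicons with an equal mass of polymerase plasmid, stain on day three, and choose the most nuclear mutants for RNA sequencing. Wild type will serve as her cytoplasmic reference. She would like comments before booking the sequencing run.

That mix could hide the mutants she wants, because heavy polymerase dosing has been reported to blunt core's nuclear accumulation in Huh7 cells. She should start with polymerase plasmid at less than a fifth of the replicon's mass, accept incomplete replication, and add wells that omit it. Her reference also needs measuring, as wild-type core is sometimes substantially nuclear, notably early on or at low expression. Dose, staining day and antibody should match throughout, with similar core levels confirmed by blot. She should book sequencing once this revised screen identifies mutants more nuclear than her own wild type.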